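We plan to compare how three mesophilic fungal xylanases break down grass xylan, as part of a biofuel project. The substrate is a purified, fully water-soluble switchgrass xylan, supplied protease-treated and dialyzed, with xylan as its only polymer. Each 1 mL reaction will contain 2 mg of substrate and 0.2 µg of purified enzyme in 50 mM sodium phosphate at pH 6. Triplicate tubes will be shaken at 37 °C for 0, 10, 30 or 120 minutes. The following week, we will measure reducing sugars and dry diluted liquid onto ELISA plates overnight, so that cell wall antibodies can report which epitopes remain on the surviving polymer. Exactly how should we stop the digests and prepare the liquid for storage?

What does the stop have to accomplish? I need the enzymes to stay inactive through storage and overnight drying, while reducing ends and epitopes survive. Brief boiling followed by freezing is the obvious candidate.

Could the enzymes withstand it? They are mesophilic and purified, so I expect ten minutes at boiling temperature to inactivate them. Some small xylanases can refold, though, and any recovery could differ among the three. A promptly read reducing-sugar assay might then look fine while digestion resumed on the ELISA plate.

Could heating remove polymer from the liquid? The xylan is fully soluble, with no other polymer to gel or trap it. It has been protease-treated, and 0.2 µg of enzyme is far too little to carry down an appreciable share of 2 mg.

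Would heat damage the epitopes? At pH 6, brief boiling should cause very little cleavage of the backbone or side chains. Any acetyl groups present might migrate somewhat, but the zero-time tubes receive the same heating.

Would a chemical stop be better? I see no advantage. Alkali would strip any esters, acid could release arabinose, and ethanol would fractionate the products by size.

What would I do, then? I would move each tightly capped tube straight into a boiling water bath for ten minutes, cool it on ice, spin briefly to collect condensate, and mix. I would freeze separate aliquots for the two assays at −20 °C, thawing once and mixing thoroughly before use. For time zero, I would add enzyme to substrate already in the bath.

How sure am I? I am quite confident this will preserve the comparison. My one precaution would be to hold a boiled zero-time mixture for each enzyme overnight at the coating temperature beforehand, expecting no rise in reducing sugars.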